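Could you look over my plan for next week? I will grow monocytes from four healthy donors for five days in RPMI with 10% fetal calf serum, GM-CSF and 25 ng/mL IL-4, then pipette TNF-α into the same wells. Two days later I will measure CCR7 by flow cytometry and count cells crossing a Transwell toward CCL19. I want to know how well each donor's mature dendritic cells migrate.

Change the medium before you mature them. IL-4 left alongside TNF-α costs half to two-thirds of surface CCR7 and up to nearly half of CCL19-specific migration, so you would underestimate your donors' cells.

On day five, collect the cells and wash them thoroughly in RPMI, a sensible precaution because even 1 ng/mL IL-4 lowers CCR7. Replate in fresh RPMI with 10% fetal calf serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, with no IL-4. Run both assays 48 hours later.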